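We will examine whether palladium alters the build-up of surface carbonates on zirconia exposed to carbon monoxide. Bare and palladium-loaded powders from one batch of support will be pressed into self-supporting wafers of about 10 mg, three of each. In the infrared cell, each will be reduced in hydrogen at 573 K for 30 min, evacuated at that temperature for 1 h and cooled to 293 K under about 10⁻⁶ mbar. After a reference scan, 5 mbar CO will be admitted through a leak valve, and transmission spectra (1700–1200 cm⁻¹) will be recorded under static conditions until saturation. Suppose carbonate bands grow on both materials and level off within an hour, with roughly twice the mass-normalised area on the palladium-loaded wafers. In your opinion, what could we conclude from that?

Carbon monoxide forms carbonates on zirconia by reacting with surface oxygen, and the bands grow until the accessible reactive sites are used up. Each spectrum is measured against the same wafer before dosing, so it shows what formed after that scan.

Could residual CO or CO₂ in the cell have produced the bands? It would have to rival the dose, but 5 mbar is about five million times the entire background pressure. Anything adsorbed during cooling is already in the reference, and both materials experience the same vacuum. Background gas is therefore no credible explanation for the growth or the twofold difference.

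With one support batch, identical pretreatment and mass normalisation, the comparison is fair. Provided the difference clearly exceeds the scatter among the three wafers, you can conclude that palladium loading increases carbonate build-up under CO at 293 K. If the band shapes are similar, the saturation amount is roughly doubled. The areas do not identify the mechanism, but they answer the question you set.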